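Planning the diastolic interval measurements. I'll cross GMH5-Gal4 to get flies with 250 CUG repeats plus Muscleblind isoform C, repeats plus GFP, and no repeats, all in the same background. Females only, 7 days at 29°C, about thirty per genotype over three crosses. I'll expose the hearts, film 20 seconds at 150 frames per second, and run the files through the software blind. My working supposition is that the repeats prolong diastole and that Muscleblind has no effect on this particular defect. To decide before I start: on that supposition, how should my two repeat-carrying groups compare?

Let's start with what the camera records, which is movement of the heart wall. The software calls the quiet stretch between contractions diastole, so a longer interval could be a true pause or a contraction too weak to detect. If Muscleblind strengthened contractions, we might recover missed beats and mistake that for shorter diastole. That would require frequent missed beats in the GFP group, which is unlikely in exposed hearts filmed at this rate and easy to spot in the M-mode traces. Our frames are about 7 milliseconds apart, against intervals of typically hundreds of milliseconds, so timing resolution won't hide a meaningful difference.

Next we should ask whether GFP is a fair partner for the repeats. Strong GFP expression can burden muscle, and if it lengthened diastole, the Muscleblind flies would look rescued simply because they lack it. But it would have to contribute an appreciable share of the prolongation caused by 250 repeats, and ordinary GFP expression over one week is unlikely to do that. It also does a useful job, because both groups now carry a second UAS transgene. Any competition for Gal4 that lowers repeat expression should be about matched, as are sex, age, temperature and background.

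Now let's picture Muscleblind doing nothing for this defect. Both groups have the same driver and repeat load, and neither has anything that shortens the pause. Muscleblind could still improve contractility or systolic interval without changing that.

On your supposition, then, we expect the repeats plus Muscleblind C and repeats plus GFP groups to have about the same diastolic interval, with both longer than in the repeat-free flies. The design can go ahead as planned. A clear shortening in the Muscleblind group towards the repeat-free value would count against the supposition.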